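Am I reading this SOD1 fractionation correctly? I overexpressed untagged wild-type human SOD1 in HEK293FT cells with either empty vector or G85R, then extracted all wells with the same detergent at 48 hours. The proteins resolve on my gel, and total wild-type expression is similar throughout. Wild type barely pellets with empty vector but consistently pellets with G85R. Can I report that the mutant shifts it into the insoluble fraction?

Yes, you can. That reading fails when the partner becomes insoluble unaided, as the engineered monomer F50E/G51E does. In this system it pellets roughly like A4V, even though its human fluorescent fusions appear soluble. Your partner is untagged wild type, and your matched empty-vector wells show that it stays in the supernatant, so that problem is absent.

Quantify as usual by dividing its pellet signal by its supernatant signal and comparing the conditions across independent transfections. Your wording is appropriate, since it claims a solubility shift without asserting shared aggregates.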